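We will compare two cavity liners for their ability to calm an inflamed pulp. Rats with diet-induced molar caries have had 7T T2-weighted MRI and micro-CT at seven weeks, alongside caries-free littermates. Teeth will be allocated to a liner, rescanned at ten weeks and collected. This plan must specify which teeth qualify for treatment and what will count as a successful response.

Neither eligibility nor success will rest on a bright pulp horn. Healthy horns are almost always bright at this age, so that criterion would enroll uninflamed teeth and then count their normal appearance as treatment failure.

We will stage lesions on micro-CT and outline normal brightness in littermates at each age. An unexposed tooth will qualify when brightness extends beyond that outline into the coronal pulp across adjacent slices. Reserved sound teeth must fail this entry rule. Teeth with brightness only in the horn will be excluded as indeterminate, since mild inflammation looks normal.

At follow-up, we will assess whether the bright territory has contracted. Peak intensity will not grade response, because it does not detectably rise as inflammation spreads. A new focal dark zone, especially at an exposure, will be flagged as possible severe inflammation and never scored as improvement.

Extent is unvalidated as a treatment outcome, so the liners will be ranked primarily by CD43- and CD68-positive cell counts in matched sections.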